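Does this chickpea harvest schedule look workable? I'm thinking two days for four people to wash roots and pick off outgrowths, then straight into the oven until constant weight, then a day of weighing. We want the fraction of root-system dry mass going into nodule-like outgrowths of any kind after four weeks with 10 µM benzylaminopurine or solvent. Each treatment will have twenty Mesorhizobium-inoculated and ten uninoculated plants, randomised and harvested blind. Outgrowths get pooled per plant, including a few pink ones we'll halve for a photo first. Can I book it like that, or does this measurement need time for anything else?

The balance will give you two numbers per plant, the dry mass of whatever was picked off and the dry mass of the remaining roots. Dividing the first by their sum is meant to give the share of the root system invested in nodule-like outgrowths. That holds if the picked material matches the category you care about.

Could benzylaminopurine upset that match? Cytokinin can induce uninfected pseudonodules, which may be hard to distinguish from young or ineffective nodules. If you wanted the mass of infected or nitrogen-fixing tissue, you would need to classify them before drying. But you want outgrowths of any kind, so both belong in the same envelope, and sectioning or testing for bacteria would not change your number. The uninoculated plants will also show what the treatment produces without added Mesorhizobium.

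There is still some judgement in deciding where an outgrowth ends and a thickened root begins. With randomised plants and a blind harvest, however, differences between pickers or days should mostly add scatter rather than favour a treatment. The hormone may also shrink the root system and thereby raise the fraction, but that is a real change in the quantity you asked for, and you will have both masses to interpret it.

Does photographing the pink ones lose anything? A single cut removes negligible dry matter, and the halves are going into that plant's pool. Pooling also spares you from weighing tiny structures individually, while drying to constant weight removes differences in water content between outgrowths and roots.

That leaves the labour. Two treatments of thirty plants make sixty root systems, and four people over two days provide roughly an hour for each, which is reasonable for four-week-old chickpeas. There will then be at most 120 samples to weigh, or about three to four minutes apiece over a working day. The oven step already runs for as long as the samples need.

Yes, book it as you have described. This measurement needs no additional stage.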